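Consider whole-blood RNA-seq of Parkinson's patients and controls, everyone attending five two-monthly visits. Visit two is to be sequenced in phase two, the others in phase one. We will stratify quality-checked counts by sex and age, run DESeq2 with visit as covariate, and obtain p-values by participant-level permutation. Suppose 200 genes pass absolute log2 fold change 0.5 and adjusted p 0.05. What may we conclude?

My first thought is that sequencing in two phases could shift measured expression. To bias the disease comparison, though, phase would have to be associated with diagnosis or affect the groups differently. Here every patient and control contributes one sample to phase two and four to phase one, so a common shift falls equally on both groups, and the visit covariate absorbs it. Even a patient-specific artefact at visit two would need to be roughly two log2 units to produce an overall difference of 0.5, which seems unlikely. What I lose is the ability to separate a biological change at visit two from the batch effect.

Next I consider that five samples from one person are correlated, which would make ordinary DESeq2 p-values too optimistic. Permuting whole participants within the strata deals with that, provided the adjustment is applied to those permutation p-values.

The remaining question is what a whole-blood difference means. Modest changes in neutrophil and lymphocyte proportions, or effects of medication, could plausibly produce fold changes of this size. These would still be real differences between the groups, but they limit the mechanistic interpretation.

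I would conclude that the 200 genes are associated with Parkinson's status in whole blood across these visits, in the sex and age strata where they passed, with estimated differences of at least about 1.4-fold and a nominal false discovery rate of 5%. The sequencing phases do not undermine that. The result does not by itself establish causation or altered regulation within any particular cell type.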